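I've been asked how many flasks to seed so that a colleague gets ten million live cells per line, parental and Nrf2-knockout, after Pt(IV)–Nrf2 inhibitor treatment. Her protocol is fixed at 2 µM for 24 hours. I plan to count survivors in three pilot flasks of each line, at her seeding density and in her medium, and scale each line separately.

Unequal growth rates would be the usual objection, but separate scaling absorbs them. I also notice that the deleted gene influences the reductants that this drug needs. Such a knockout can activate less drug and so look more target-dependent than it is. Reports are mixed, and anyone claiming a mechanism should check with free cisplatin and direct uptake and release measurements, since glutathione levels can't settle it.

My question, though, is only how many cells remain. Activation may well be slower in the knockout, but it will be equally slow in the pilot and the real harvest, so the counts already include it. I'll divide ten million by each line's mean yield per flask, round up and add my usual spare.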